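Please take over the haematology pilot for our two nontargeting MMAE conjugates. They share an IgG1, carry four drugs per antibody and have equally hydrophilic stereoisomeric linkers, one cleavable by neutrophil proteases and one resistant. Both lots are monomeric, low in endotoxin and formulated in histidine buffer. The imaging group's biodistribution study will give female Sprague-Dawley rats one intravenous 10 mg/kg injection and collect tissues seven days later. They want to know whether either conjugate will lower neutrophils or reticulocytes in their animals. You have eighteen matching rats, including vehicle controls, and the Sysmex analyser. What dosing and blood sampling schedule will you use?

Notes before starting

The imaging group needs to know what happens during their seven days, so I have no reason to explore other doses. At four drugs per antibody, 10 mg/kg carries roughly 0.2 mg/kg of MMAE, enough to make marrow suppression plausible. I can't assume the resistant linker is harmless, since nonspecific uptake and lysosomal breakdown could still release something active. Aggregates, endotoxin and unequal hydrophobicity might have muddied the comparison, but these lots already answer those worries.

Would one terminal count do? Blood reflects marrow injury with a delay that differs by lineage. Reticulocytes circulate only briefly, so they should fall within three or four days of precursor arrest and could be rebounding by day seven. Neutrophils are buffered by maturing cells that no longer divide, and their count may hold until that reserve runs down, probably around days four to seven. A normal final sample could therefore conceal a real reticulocyte drop, while sampling in the first two days could miss both effects. I need the middle of the week as well as its end.

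Bleeding itself could push reticulocytes upward. However, a 220 g female has about 14 mL of blood, so two 200 µL samples remove only around three percent, and the controls will lose the same. That shouldn't disguise substantial suppression. Rat neutrophil counts are low and variable, but six animals per arm should reveal a large fall, even if a subtle linker difference escapes me.

I'll randomise six rats each to histidine vehicle, cleavable conjugate and resistant conjugate, giving one intravenous injection on day zero, at 10 mg/kg for both conjugates. I'll collect tail vein blood into EDTA on days three and five, then terminal blood on day seven. I'll compare absolute Sysmex counts with same-day controls, because percentages shift with other populations. I'm fairly confident this will catch any drop that matters to their study.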